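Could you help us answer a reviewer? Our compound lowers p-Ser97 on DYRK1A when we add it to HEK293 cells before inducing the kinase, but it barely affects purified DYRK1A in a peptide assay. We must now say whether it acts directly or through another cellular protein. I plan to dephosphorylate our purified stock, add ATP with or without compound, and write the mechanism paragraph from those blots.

Change the protein before running that experiment. DYRK1A modifies Ser97 as it folds, so your stripped stock would stay essentially blank even with vehicle, telling you nothing about mechanism.

Make GST- and Twin-Strep-tagged Y319E, or Y319D, from a cold-shock vector in E. coli, using 1 mM IPTG at 6 °C for 24 hours. Chilling keeps Ser97 largely unmodified, and the substitution mimics the tyrosine phosphorylation that seems to precede it. You need both, as chilled wild type remains unresponsive. Don't substitute Tyr321, because those mimics aggregate.

Purify cold over Strep-Tactin and then glutathione beads, skip the phosphatase, and verify an ATP-dependent gain. Incubate the beads at 37 °C with compound for 30 minutes, add 0.1 mg/ml BSA for 30 minutes, then supply 100 µM ATP for two hours. Blot and calculate (compound − no ATP)/(vehicle − no ATP).

Dose-dependent inhibition would support direct action on a folding intermediate, consistent with your wild-type cell data. A negative result would not prove indirect action, because the mutant probably reproduces that intermediate incompletely.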